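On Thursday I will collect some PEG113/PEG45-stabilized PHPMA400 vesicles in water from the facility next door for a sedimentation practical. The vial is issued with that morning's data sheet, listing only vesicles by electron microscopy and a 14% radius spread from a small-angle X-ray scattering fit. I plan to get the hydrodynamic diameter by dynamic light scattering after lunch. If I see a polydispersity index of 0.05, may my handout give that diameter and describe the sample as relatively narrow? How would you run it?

Most people would dilute the sample, run the standard cumulant analysis and quote the z-average diameter with its polydispersity index. That is the right approach here.

Trouble arises when an index below 0.1 is the only evidence for uniformity, since in these aqueous dispersions a mixture of spheres and vesicles can give the same value as uniform vesicles. Your vial's sheet already settles both shape and width. The microscopy shows vesicles alone, and a fitted radius spread of 14% is relatively narrow. Both describe the very material you will measure that afternoon, so a low index can be read in the ordinary way.

Dilute an aliquot to 0.1% w/w with deionized water, let it reach the instrument's temperature and take your usual readings. In the handout, give the z-average as the hydrodynamic diameter, list the index of 0.05 beside the supplied 14% spread, and describe the sample as vesicles with a relatively narrow size distribution.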